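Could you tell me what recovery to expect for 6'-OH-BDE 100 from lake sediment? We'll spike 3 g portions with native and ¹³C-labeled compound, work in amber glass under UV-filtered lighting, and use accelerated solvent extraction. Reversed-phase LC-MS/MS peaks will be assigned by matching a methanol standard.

Photolysis is the common concern with these compounds, but your glassware and lighting cover it.

Your samples do, however, undergo aggressive processing before anything is identified, and processing can manufacture new molecular forms. Strongly acidic fixative, for example, produces false signal in a strand-specific chromosome stain, probably by breaking the DNA it should preserve.

Here, extraction drives some of both spikes into an unidentified OH-pentaBDE that elutes a little early. Expect absolute recovery to read low by roughly the converted fraction, which you must measure yourself.

Compare an extracted spike with your standard to identify the second peak. In every injection, let the labeled channel show where the two lie, then sum them in each channel before calculating ratios or recoveries. Even corrected sediment results may remain nearly twofold low, so report native spike recoveries alongside the concentrations from summed areas.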